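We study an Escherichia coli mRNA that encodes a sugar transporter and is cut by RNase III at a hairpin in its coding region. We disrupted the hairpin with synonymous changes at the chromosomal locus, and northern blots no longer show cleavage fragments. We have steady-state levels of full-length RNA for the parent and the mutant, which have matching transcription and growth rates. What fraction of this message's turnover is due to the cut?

Start from the balance that sets RNA abundance. Transcripts are made at rate s, cleaved with rate constant c, and lost by all other routes with rate constant b. The parent's steady-state level is therefore P = s/(c + b).

An edit that abolishes cleavage sets c to zero. If it also opens a new route with rate constant n, the mutant's level is M = s/(b + n). Dividing gives 1 − P/M = (c − n)/(c + b), which falls below the true share whenever n is positive.

In a yeast nucleus, such a route can appear when synonymous changes create a splice acceptor downstream of a usable donor, allowing the spliceosome to divert transcripts into decay. Escherichia coli has no spliceosome, so splicing contributes nothing to n, and splice-site controls are unnecessary.

Proceed with the ordinary calculation, assuming as usual that the other routes are unchanged. The share due to cleavage is c/(c + b) = 1 − P/M. A doubling of RNA, for example, would mean half. Normalize both levels to the same stable reference, and take the uncertainty from independent cultures.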